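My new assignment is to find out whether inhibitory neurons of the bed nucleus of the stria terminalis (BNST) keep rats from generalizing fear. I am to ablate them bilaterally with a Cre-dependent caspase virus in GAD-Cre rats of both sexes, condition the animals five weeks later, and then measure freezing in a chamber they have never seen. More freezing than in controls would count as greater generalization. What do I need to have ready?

I need a way to tell fear from a seizure or its aftermath, since a motion threshold will call all of them freezing. Male mice that lose these neurons bilaterally to diphtheria toxin A become epileptic: a sizable minority within a month, just about all within two. Over a third are dead by four months. Their seizures require glutamatergic cells in the posterior basolateral amygdala, which may be released from feedback inhibition or may just pass along seizures arising elsewhere. Caspase, rats and females could each change the picture, but those mice seize particularly in new places, and a new place is my whole assay.

First, I'll film lesioned and control rats through a move to a fresh cage at five weeks, and again near two months if the schedule allows.

Second, I'll review any death without a clear explanation.

Third, I'll have the files coded and scored blind on the modified Racine scale: facial movements are 1, head nodding 2, unilateral forelimb clonus 3, bilateral clonus with rearing 4, falling 5 and death 6. All zeros would ease my mind, though slight or sporadic events could slip past.

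Fourth, if there are seizure signs or stillness I can't account for, I'll try synchronized video and EEG in a subset of both groups during the generalization test itself, starting before I pick them up. Frontal and parietal screws referenced to the cerebellum and sampled at 1 kHz work in mice, so I'll begin there. I'll line up each motionless bout with the trace, looking for epileptiform discharges and for the large bursts followed by flattening that signal generalized seizures.

Fifth, I'll calculate freezing with and without seizures and recovery periods. Whatever difference survives might still come from chronic epilepsy, so if the rats seize, my report will say that the ablation changed freezing and also made them epileptic.

I'm booking the camera for week five now.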